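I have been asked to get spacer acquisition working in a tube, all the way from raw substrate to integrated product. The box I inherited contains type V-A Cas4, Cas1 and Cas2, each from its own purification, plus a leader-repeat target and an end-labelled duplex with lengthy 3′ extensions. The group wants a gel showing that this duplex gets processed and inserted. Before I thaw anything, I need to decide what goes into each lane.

A product band needs two events, trimming and joining, and in type V-A the protein that joins can stop the one that trims. If I pool these stocks as I might for a type I system, I should expect Cas1 to silence Cas4 and leave me with no visible integration.

So my main lane gets two incubations. The duplex, at 10 nM, spends half an hour at 18 °C with roughly 5 µM Cas4 in magnesium buffer with reductant. Cas1 at 1 µM, Cas2 at 5–10 µM and the target follow for another half hour at 30 °C. I need a pilot titration and time course, since unaccompanied Cas4 could eat the whole substrate.

Support for this is narrow and qualitative, so I also want an all-at-once lane and one lacking Cas4. A ready-trimmed duplex without Cas4 will tell me whether the integrase works. Cleavage with and without Cas1 will separate inhibition from dead Cas4. If I ever need a one-step reaction, I will co-express the three and purify them together.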